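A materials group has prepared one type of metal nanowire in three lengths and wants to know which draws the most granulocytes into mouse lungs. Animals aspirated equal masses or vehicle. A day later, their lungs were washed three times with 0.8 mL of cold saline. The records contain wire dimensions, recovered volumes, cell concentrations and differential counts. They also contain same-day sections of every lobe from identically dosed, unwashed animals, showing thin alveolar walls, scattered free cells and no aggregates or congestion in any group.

Calculate the granulocytes recovered from each mouse and rank the lengths on that quantity. The justification comes from following the cells into the tube.

Suppose a lung contains N recruited granulocytes and washing retrieves a fraction r. The observed count is G = r × N. For two treatments, A and B, it follows that G(A)/G(B) = [r(A)/r(B)] × [N(A)/N(B)]. The counts therefore preserve the true order when the retrieved fractions are similar.

That condition can fail with long fibres that produce thickened walls, cell aggregates and congestion. Such lesions may lower r enough to invert an order, although that explanation has not been tested. This is why unwashed tissue from the same time point matters. Here the sections show thin walls and free cells in all groups, so there is no sign of anything that would selectively hold cells back. The ordinary calculation can proceed.

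1. Multiply each sample's cell concentration by the volume in which the cells were suspended for counting, allowing for any dilution. This gives total cells, T.
2. Divide the granulocytes on the differential slide by all cells classified, giving the fraction f.
3. Compute G = T × f. The fraction alone would ignore differences in how many cells arrived.
4. Summarise G by group with confidence intervals, treating the mouse as the unit, and report fluid recovery alongside it.
5. Compare each length with vehicle and with the others, and state the order wherever the differences support one.
6. Report the number of wires delivered, which is dose mass divided by mean wire mass. A wire weighs density × π × diameter² × length / 4, so halving the length at fixed diameter doubles the number in a dose.

The result is a ranking of acute inflammation at equal mass. Long-term risk also depends on persistence in the lung and on exposure.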